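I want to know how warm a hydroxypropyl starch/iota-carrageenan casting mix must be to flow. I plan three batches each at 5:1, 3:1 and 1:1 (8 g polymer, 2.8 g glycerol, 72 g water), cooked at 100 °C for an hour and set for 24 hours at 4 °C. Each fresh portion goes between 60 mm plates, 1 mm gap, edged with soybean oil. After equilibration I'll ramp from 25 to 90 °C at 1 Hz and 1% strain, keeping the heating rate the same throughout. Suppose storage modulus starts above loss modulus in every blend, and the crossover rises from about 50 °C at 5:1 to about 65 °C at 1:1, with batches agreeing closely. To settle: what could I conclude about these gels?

My first question is whether the crossover would reflect melting or something happening at the plates. Water loss would concentrate the polymer and its salts, raising the apparent transition, especially in whichever blend melts last. But a 60 mm sample with an oil-covered edge exposes very little surface, and the crossovers come well before the hottest part of the ramp. I can't see drying producing a 15 °C difference. Slip could also mimic softening, but iota-carrageenan gels release little water, 1% strain is gentle, and slip is unlikely to give such an orderly, reproducible trend.

I also wonder how much the temperatures depend on the measurement. A crossover at 1 Hz is an operational melting point that can move with frequency and heating rate. With a 1 mm gap and an ordinary ramp, I'd roughly expect thermal lag of a degree or two, shared by all the blends. That could shift the values slightly without changing their order.

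The trend itself makes physical sense to me. Carrageenan rises from about 1.6% to 4.8% of the mix, bringing its counterions with it, and both changes favour a helical network that survives to higher temperatures. Hydroxypropylation, meanwhile, weakens the starch's tendency to form a network of its own.

I would conclude that all three blends are gel-like at 25 °C and become predominantly liquid-like on heating, and that replacing starch with carrageenan at fixed total polymer raises this transition from about 50 to about 65 °C under my conditions. This is a formulation effect and needn't imply any special interaction between the polymers. For casting, I'd start roughly 10 to 15 °C above each crossover, around 60 to 65 °C for 5:1 and 75 to 80 °C for 1:1, then adjust for the pouring viscosity I need.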